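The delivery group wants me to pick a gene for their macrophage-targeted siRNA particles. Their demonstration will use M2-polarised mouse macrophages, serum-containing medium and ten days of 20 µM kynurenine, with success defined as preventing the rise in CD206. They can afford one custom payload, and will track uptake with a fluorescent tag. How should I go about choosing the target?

Looking up kynurenine's receptor would be quick, but this is a long exposure to something the cells consume. When a substrate is converted before it acts, the response depends on the converting enzymes and on whatever senses the product. The substrate's own receptor may be dispensable.

If I nominate the aryl hydrocarbon receptor, the particles could silence it beautifully and leave CD206 high. The group might then abandon a working formulation.

The likelier driver is quinolinate, which macrophages make from kynurenine and which is thought to signal through NMDA receptors, Foxo1 and PPARγ. The need for conversion is better established than the receptor, so I'll test that before ordering. I'll treat cells with vehicle, 20 µM kynurenine or 20 µM quinolinate, with or without UPF648, an inhibitor of kynurenine 3-monooxygenase. I'll stain on days six and ten and confirm the drop in quinolinate by mass spectrometry. If the block stops kynurenine but added quinolinate gets past it, I'll nominate that enzyme, and ask them to keep quinolinate as a rescue control in the demonstration.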